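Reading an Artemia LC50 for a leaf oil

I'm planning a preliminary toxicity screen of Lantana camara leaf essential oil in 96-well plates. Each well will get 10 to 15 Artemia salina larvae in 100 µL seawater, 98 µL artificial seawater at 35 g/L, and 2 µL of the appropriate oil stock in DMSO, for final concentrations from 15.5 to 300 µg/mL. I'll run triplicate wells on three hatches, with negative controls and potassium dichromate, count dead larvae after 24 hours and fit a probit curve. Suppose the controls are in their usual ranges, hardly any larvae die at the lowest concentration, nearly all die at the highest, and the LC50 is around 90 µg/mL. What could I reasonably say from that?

The Artemia assay measures general acute lethality, and the probit fit estimates the concentration that kills half the larvae. DMSO carries the poorly soluble oil into seawater, so the larvae encounter both. Could the solvent account for the deaths? Here it is 2 µL in 200 µL, or 1%, which Artemia ordinarily tolerate for 24 hours. It is also the same at every dose, so the near-complete survival at 15.5 µg/mL shows that it is killing few larvae, if any. The rise in mortality follows the oil.

You can reasonably say that the oil caused concentration-dependent lethality, with a 24-hour LC50 of about 90 µg/mL, based on nominal concentrations in 1% DMSO. Your range brackets that value well. Report its 95% confidence interval, the slope, the variation among hatches and the control results.

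That value is about a tenth of the conventional 1,000 µg/mL screening cutoff, so the oil is clearly toxic to brine shrimp and merits fractionation or cell-based testing. It does not by itself establish a mechanism or a toxic dose in mammals.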